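Dear student,

Competition assays are meant to reveal how quickly an unlabelled nucleotide binds a protein by racing it against a fluorescent one. With KRas, some protein probably becomes available only slowly. A model lacking that step assigns the delayed signal to the competitor, which should exaggerate its binding rate.

Something comparable happens when free energy curves are fitted to simulations. Declare that sampling error is the only noise, and the curve turns jagged to explain every remaining discrepancy. Both fits can follow their data closely because a free parameter is paying for a mistaken restriction. Now consider your proposal.

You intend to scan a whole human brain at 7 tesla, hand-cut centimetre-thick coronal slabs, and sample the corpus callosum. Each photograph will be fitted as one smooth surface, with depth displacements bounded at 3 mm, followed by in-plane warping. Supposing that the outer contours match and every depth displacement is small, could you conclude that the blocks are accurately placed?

Your surface is restricted in advance, like the binding scheme and the noise level. Your warp, like the rate and the jaggedness, is free to make up the difference. Small displacements are therefore guaranteed, and matching contours may just be stretched into place. You could accept callosal coordinates that are millimetres out.

The particular fact you need is that a clean cut can lie at different MRI depths on either side of the fissure. The gap opens or closes, and the hemispheres probably move front to back. Through-plane displacement can reach about 6.5 mm.

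Please widen your bounds accordingly, and register twice, once with each hemisphere's 3D mask. Conclude both fits by optimizing depth and in-plane movement jointly at about 32 control points, so that depth can replace false stretching. Then blend the mappings. Because blending rests on visual assessment, measure the error at independent landmarks near the callosum before claiming accuracy.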